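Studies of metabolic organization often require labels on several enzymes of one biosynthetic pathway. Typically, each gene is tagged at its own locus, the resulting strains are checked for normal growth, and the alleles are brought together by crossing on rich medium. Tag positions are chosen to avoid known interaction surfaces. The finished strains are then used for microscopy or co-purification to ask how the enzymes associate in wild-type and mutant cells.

Every tag combination needs its own functional test in every genotype. Healthy parents cannot establish that two tags are compatible, and neither can known binding partners. In budding yeast, Arg2 and Arg5,6 each tolerate a C-terminal tag, but together the tags can cause arginine auxotrophy. This happens although processing of Arg5,6 should leave the kinase that binds Arg2 untagged. Loss of SAM5 can remove this defect while making tagged Arg7 with tagged Arg5,6 the failing pair. The evidence is limited to plate growth in one strain background, and many other combinations work normally.

For each genotype, collect untagged, single-tagged and double-tagged strains. Spot washed cells in tenfold steps from roughly OD 0.5 onto rich medium, minimal medium, and minimal medium containing the pathway's product. Failure confined to the double on minimal medium implicates the combination, and rescue by the product identifies the pathway. Verify that the defect segregates with both tags.

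Replace a failing strain with separate single-tagged strains, or alter a tag and repeat the test. Supplementation restores growth without restoring the native pathway.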